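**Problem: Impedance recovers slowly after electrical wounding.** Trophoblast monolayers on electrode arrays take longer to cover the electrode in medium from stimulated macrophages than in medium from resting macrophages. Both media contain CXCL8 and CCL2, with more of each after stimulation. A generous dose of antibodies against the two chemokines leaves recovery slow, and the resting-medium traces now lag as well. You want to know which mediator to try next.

The lag in resting medium is the clue. Trophoblasts may need ordinary amounts of these chemokines yet be slowed by more, so heavy blockade can swap a surplus for a shortage without changing the trace.

**Remedy:** Before changing targets, try removing only the surplus.

1. On the arrays, test each antibody and the pair at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, adjusting for potency and chemokine load.
2. Apply the whole series to both media, with isotypes matched for total IgG and a serum positive control.
3. Express recovery as percentage closure at a fixed time, checking coverage by microscopy. Rescue is (stimulated with antibody − stimulated with isotype)/(resting with isotype − stimulated with isotype).
4. Take the lowest dose that gives nearly 1 and leaves resting traces unchanged. Confirm it and adjacent doses with fresh batches.

Two equally suppressed traces do not demonstrate rescue. Evidence for a bell-shaped response is limited, so add graded recombinant chemokines to resting medium and check that high levels delay recovery.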